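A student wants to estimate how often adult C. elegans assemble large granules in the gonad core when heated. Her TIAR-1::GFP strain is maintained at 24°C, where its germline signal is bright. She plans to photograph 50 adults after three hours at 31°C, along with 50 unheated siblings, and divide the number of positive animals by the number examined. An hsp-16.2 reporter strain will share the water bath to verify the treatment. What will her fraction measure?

An animal scores positive when it receives enough heat and its core can respond. Ignoring the small unheated background, we can write:

Positive fraction = P(adequately heated) × P(large core granules, given adequate heating).

The reporter speaks only to the first factor, as do oocyte granules. The second depends on growth history. It is roughly 0.9 for worms raised at 20°C and below 0.1 for those raised at 24°C. Even perfect heating would therefore give her a low fraction alongside convincing controls.

It follows that she must set the growth temperature first. She should keep fed animals at 20°C from hatching, using a knock-in if her marker dims, then select mid-L4 larvae and wait 18–20 hours. Next she should submerge sealed, seeded plates at 31°C for three hours and image at once, ignoring perinuclear P granules and counting oocytes separately. Siblings left at 20°C provide the background.

The mechanism is unknown, and these approximate values apply only to this heat regimen. Splitting one brood between both growth temperatures would test them in her strain.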